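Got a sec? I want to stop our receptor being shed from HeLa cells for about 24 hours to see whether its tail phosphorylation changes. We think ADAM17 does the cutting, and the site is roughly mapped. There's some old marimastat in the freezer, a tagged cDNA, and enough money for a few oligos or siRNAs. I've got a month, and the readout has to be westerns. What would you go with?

I'd start with marimastat and confirm with ADAM17 siRNA. The drug acts quickly and leaves the receptor sequence alone, while the knockdown covers its lack of selectivity.

1. In week one, order the siRNAs and test 1, 3 and 10 µM marimastat against DMSO for 24 hours. Blot lysate and concentrated serum-free medium, using an ectodomain antibody or tag. Blocking shedding induced by PMA (100 nM, 30 to 60 minutes) in separate wells will show that the old stock works.
2. In week two, use the lowest effective dose for 2, 6 and 24 hours. Lyse with phosphatase inhibitors and 10 mM 1,10-phenanthroline to prevent cutting in the tube. Measure phospho over total receptor, separately for full-length protein and stub. Without a phosphospecific antibody, use IP and anti-phosphotyrosine, or Phos-tag gels with chelator-free samples.
3. In week three, compare two siRNAs with a nontargeting control at 10 to 20 nM, harvesting at 72 hours and confirming knockdown. If only the drug stops shedding, try ADAM10.
4. Keep week four for repeats.

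Both approaches also block EGFR ligand release, which could change phosphorylation indirectly, so check whether any effect persists with an EGFR inhibitor in both arms.

I'd save a cleavage-site mutant for follow-up. It would be receptor-specific, but ADAM17 often tolerates point mutations, and stalk deletions can alter signaling themselves.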